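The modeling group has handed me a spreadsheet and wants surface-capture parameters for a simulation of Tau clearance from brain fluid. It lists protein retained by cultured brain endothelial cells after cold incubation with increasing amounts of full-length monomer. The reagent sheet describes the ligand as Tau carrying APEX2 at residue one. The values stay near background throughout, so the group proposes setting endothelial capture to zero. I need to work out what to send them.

Before I supply any parameter, I need these cells tested with APEX2 on Tau's C-terminus, side by side with the current reagent. Residue one means that roughly 27 kDa of enzyme sits on the N-terminus. It is tempting to dismiss that because the basic repeats are far away and should still recognize heparan sulfate. Yet this arrangement can leave Tau unable to bind cells, most likely by burying an N-terminal membrane contact. Entering zero could turn a cloning choice into a prediction about the brain.

I will request fresh preparations of both fusions and the enzyme by itself. Simply extending the dose range or adding a spacer would not settle anything, as I have no grounds to expect rescue.

We will start on an easily grown endothelial line, with all three proteins at the same molar doses on either side of 200 nM. Binding will run for 30 minutes at 4 °C in medium without serum, followed by cold washing. I want immunoblots showing inputs and retained protein together. If I get peroxidase readings, I will divide each by its preparation's specific activity.

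For every dose I will compute fusion minus free enzyme. If the C-terminal version alone climbs, I will set the old spreadsheet aside as probable tag interference and repeat the measurement on our cultures with that version. If both remain flat, untagged Tau must also fail before I accept negligible binding. I will add heparin competition rather than borrow that dependence from another cell type.

If the model needs a named receptor, that requires biotin-phenol and peroxide labeling with the working probe, enrichment over free enzyme, and then co-immunoprecipitation with plain Tau, ectodomain binding, and uptake after knockdown.

I cannot be certain that the effect extends to endothelium, since the evidence is slim and the mechanism indirect. For now I will tell the modelers that capture is undetermined.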